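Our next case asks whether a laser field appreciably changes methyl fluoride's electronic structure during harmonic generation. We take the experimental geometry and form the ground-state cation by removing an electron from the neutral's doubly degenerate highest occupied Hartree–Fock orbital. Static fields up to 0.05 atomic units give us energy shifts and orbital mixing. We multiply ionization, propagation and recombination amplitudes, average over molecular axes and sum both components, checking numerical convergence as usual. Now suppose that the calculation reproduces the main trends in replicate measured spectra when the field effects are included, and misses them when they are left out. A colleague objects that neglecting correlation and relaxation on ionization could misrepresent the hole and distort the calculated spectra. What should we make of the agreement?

A frozen Hartree–Fock orbital describes a hole well when one configuration dominates the cation state. Correlation and relaxation then mostly shift its energy, leaving the symmetry and nodal pattern that shape the emission largely intact. To be misled, we would need strong mixing with other configurations, as happens for inner-valence holes. Here we ionize the outermost orbital of a small, saturated molecule, with the next cation states several electronvolts higher and both degenerate components included. Our two calculations also share the same starting orbitals, and modest errors in them are unlikely to mimic orientation-dependent field effects. We can take the agreement as good evidence that the laser field appreciably changes methyl fluoride's electronic structure.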